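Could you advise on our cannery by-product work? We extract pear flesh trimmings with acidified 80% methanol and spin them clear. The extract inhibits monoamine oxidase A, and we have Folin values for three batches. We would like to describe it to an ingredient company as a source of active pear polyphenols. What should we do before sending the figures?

Check for protein before crediting polyphenols. Comparable apple extracts retain thaumatin-like protein, and that fraction itself inhibits monoamine oxidase A. Pear needs its own test.

Run extract representing 20–35 mg of trimmings on reducing 15% SDS-PAGE and stain with Coomassie. Apple's band sits near 33 kDa, but inspect the whole lane. If you find protein, separate it by native gel filtration, collecting beyond one column volume for the sticky polyphenols. Confirm removal by gel, repeat Folin, and assay crude extract and both kinds of fraction against matched blanks. Base your claim on the protein-free pools.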